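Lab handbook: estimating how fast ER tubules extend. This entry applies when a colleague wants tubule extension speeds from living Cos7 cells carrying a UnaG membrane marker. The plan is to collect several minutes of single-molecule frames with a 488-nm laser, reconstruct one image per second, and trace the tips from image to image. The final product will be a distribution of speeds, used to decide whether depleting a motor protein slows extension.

A quick recording in ordinary aerated medium could report slow tubules that owe their slowness to the laser. Prolonged illumination at 300 W/cm² halts movement in unprotected Cos7 cells, which could mask or mimic an effect of losing the motor. Leaving oxygen in also sacrifices photons needed to locate the tips.

1. Put every sample in scavenging medium with bilirubin. To phenol-red-free, high-glucose DMEM, add HEPES to 75 mM at pH 8, glucose to 2% w/v, glucose oxidase to 560 µg/mL, catalase to 400 µg/mL and bilirubin to 300–1000 nM. Blinking persists, while the photo-oxidation that ends each bright period slows. Isolated UnaG turns off about fivefold more slowly and fixed-cell molecules shine more brightly, but the gain in living cells has no established size.

2. Use about 300 W/cm² and no ultraviolet light, which UnaG does not need. In this medium, Cos7 cells outlast 3 hours following exposures of up to 15 minutes. Do not count on that with more power or a second color.

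3. Check movement, shape and viability after your full dose. Include unilluminated cells in both scavenging and ordinary medium, to separate effects of the light from effects of the medium. A surviving cell may still move its tubules abnormally.

4. Look for overlapping spots. Reducing bilirubin is the first thing to try, but it slows acquisition, and adding none blurs moving structures. For one-second images, accept the overlap and use high-density analysis.

5. Plot localization counts against time before tracing tips, because recovery slows with repeated cycling. Limited ER evidence suggests that counts settle near half their initial level, so check your own movies before reading a fading tip as a retraction.

If the controls show that the medium is tolerated and leaves movement intact, calculate speeds from the scavenged recordings.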